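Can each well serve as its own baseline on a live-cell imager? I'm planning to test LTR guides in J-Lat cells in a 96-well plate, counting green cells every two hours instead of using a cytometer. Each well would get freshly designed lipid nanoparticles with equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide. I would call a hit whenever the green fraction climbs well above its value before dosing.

A climbing curve won't show that the guide is responsible. Surplus MPH can activate the J-Lat reporter without a targeting guide, however you detect the GFP. Your first image is effectively an untreated control, and MPH arrives at the same moment as the guide, so a before-and-after comparison lumps their effects together.

Give some wells a scrambled MS2-loop guide in otherwise identical particles at the same dose, and leave others untreated. At each time point, subtract the green fraction in the scrambled wells from that of each candidate.

Change the starting recipe as well. Use dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by mass, which has 160-fold less MPH per guide than yours.

If the scrambled curve rises above the untreated curve, try less MPH before anything else. You can package the RNAs separately and dilute just that component, following a candidate and the scrambled guide at each step. Co-encapsulate at a ratio that keeps activation with little background, then titrate the dose. Call your hits from the curves that pull clearly away from scrambled.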